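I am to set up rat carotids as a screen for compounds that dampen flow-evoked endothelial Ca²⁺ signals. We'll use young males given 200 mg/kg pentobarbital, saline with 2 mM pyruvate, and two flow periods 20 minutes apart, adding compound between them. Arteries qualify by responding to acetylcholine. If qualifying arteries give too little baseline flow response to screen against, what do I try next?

Every artery will have met one preparation that I know only by its nominal dose. Such a number says nothing about the other contents, and repeats from the same supply simply repeat their effects. Virologists meet this when one stock of a strain grows worse than another at an equal infectious dose, probably because of uncounted defective particles.

My equivalent is the euthanasia solution. If it has already inhibited the response, there is nothing left for my compounds to inhibit, and I might abandon a perfectly good assay. That does happen with Pentoject, though not with an equal dose of Euthatal, for reasons still unproven. Flow responses nearly vanish and stay absent through dissection and washing, while acetylcholine goes on working. My entry test would admit every silenced artery.

Once I've confirmed that the chamber delivers 2–2.5 dyn/cm², then, my next move is rising CO₂, with death confirmed by femoral exsanguination. Nearly all cells should respond in both flow periods. I'll make a baseline flow response a condition of entry, and allow a barbiturate back only after that particular product matches CO₂ on flow in a few animals.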